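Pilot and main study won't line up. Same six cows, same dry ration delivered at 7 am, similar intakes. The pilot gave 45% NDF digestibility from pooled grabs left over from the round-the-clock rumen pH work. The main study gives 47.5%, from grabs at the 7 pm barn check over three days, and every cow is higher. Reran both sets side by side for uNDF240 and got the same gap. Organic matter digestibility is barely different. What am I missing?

My best bet is sampling time. The pilot pooled feces from around the clock, while the main study always sampled 12 hours after feeding. On a dry ration fed once each morning, fecal uNDF240 tends to be lowest in the first four hours and near its peak at about 12, probably because meals and rumination move digesta unevenly. Fecal NDF varies less, so evening grabs overstate digestibility, and three evenings repeat the same bias in every cow. The ratio of NDF to uNDF240 only needs to be about 4.5% lower to give your gap.

The similar organic matter digestibility fits, because 2.5 points of NDF digestibility is worth only about one point of OM digestibility on a typical ration. If the OM gap is nearer zero, check the NDF values too, which enter only the NDF calculation and weren't covered by your rerun.

I'd consider three causes, in this order:

- The evening grabs caught the daily peak. The surest fix is eight grabs per cow over three days, staggered to cover every three hours of the clock, and pooled on an equal dry weight basis.
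- The NDF assay or sample preparation differed. Rerun both sets, feed and feces, in one batch with the same amylase, sulfite and ash correction. Check the drying records too, since overheating the pilot leftovers could have inflated their NDF, and a rerun won't undo that.
- The diet composites differed, through sampling or a new hay lot, which would shift all six cows together. Recalculate both studies with the same diet values, and if the gap closes, analyze more retained feed to see whether the difference is real.

Do the recalculation first because it's free, then the NDF rerun. If the gap survives, run the staggered schedule, including 7 pm, and compare a separate portion of the evening grabs with each cow's full composite. An evening value about 2.5 points higher settles it.

For a lighter routine, sample for three days at 3 pm, or at both 7 pm and the 7 am feeding so that peak and trough roughly cancel. The best hours may differ between barns, so check either shortcut against those composites.

If you can't resample, treat the pilot as the better daily estimate and report the main study as evening spot samples that probably read high. I wouldn't subtract 2.5 points as a correction, because study and sampling time are confounded.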